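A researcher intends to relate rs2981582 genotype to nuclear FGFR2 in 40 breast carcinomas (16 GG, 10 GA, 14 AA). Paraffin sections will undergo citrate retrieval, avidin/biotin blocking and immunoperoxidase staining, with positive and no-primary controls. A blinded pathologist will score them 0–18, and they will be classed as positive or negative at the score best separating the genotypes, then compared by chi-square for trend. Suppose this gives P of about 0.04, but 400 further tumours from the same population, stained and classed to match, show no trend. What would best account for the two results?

The key step is how positivity is defined. A 0–18 scale offers many possible dividing scores, and the one selected is whichever best separates the genotypes in these same 40 tumours. The trend test then treats that division as though it had been fixed beforehand. With only 10 to 16 tumours per genotype, moving a few across the boundary changes the percentages substantially. Blinding the pathologist protects the scores, but does not protect a threshold chosen afterwards using genotype.

To explain the result, this search need only make a P of 0.04 unremarkable. Neighbouring thresholds give correlated tests, but even the equivalent of four to eight independent attempts would yield such a value roughly 15–30% of the time with no true association. A correction of little more than 25% would already push it past 0.05, and the likely correction is severalfold. The further 400 tumours, classed at the now fixed threshold, get no such advantage.

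Could the larger series instead be hiding a real effect through staining differences or an unsuitable threshold? The population, staining and classification are matched, so there is little reason to suspect technical drift. Its standard error should also be roughly a third as large, and an effect as strong as the one needed to reach significance in 40 tumours should be obvious at that same threshold. A small effect, or one elsewhere on the scale, remains possible but has no positive support here.

The best account is that the first result was a chance finding promoted by choosing the cutoff from the data, and the null result in 400 tumours is the more reliable. The researcher should prespecify the threshold or test the full scores for an ordered trend across genotypes. If an optimised cutoff is retained, its P value should come from permuting genotypes and repeating the whole cutoff search each time.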